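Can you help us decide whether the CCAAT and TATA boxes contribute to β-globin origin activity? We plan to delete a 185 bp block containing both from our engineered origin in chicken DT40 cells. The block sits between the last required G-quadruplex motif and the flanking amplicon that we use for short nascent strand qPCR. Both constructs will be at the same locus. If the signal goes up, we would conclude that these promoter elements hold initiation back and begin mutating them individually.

Your deletion can raise the signal without improving initiation, because it draws the amplicon 185 bp toward the motifs. A shortened β-globin origin in DT40 reads about twice as strong after a move of that size.

You may wonder why the nearer amplicon reads higher. The difference appears within one and the same origin, so it comes from measuring position. That alone does not identify a mechanism or show that signal peaks on the motifs. Your design doesn't depend on the explanation, since equal spacing removes most of the excess.

Count from the last required motif to the amplicon in each construct, 3′ along the G-rich strand, using the same landmarks. Keep your present pair for the parent, and design one about 185 bp further into the flank for the deletion. Calibrate each on genomic DNA from its own line before comparing them.

Similar signals at that distance would mean that the origin works about as well without the block. Let this comparison determine whether the individual boxes are worth pursuing.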